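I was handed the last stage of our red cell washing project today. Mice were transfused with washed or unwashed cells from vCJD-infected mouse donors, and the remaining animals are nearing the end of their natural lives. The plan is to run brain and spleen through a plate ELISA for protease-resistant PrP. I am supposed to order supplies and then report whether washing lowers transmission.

What would an infected mouse have to look like for this plate to find it? It would need resistant PrP in one of those two organs. After transfusion, I can't assume that. Some mice have deposits seen only in stained spinal cord, and others develop transmissible disease with no abnormal PrP detectable at all. Washing changes the balance of plasma and cells, so it could also change the share of cases I miss.

So my order needs fixative and PrP antibody. I'll check limb and tail strength, then take cervical, thoracic and lumbar cord for immunohistochemistry from everyone, lively survivors and age-matched uninfected-blood controls included. A colleague can grade brain and cord vacuolation on coded slides.

I'll keep three running totals: ELISA positives, those plus mice with specific deposits, and those plus suspects with unexplained signs or lesions. Each gives me 1 − (washed rate / unwashed rate) and a confidence interval. If the benefit fades across them, I'll suspect the ELISA exaggerated it.

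Silent spinal cases are known from primate donor blood, so only my own sections will tell me their frequency with mouse donors.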